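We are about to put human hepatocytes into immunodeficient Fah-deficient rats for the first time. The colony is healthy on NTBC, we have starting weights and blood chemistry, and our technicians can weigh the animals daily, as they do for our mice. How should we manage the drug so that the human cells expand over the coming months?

Restore it on fixed dates. Rat weight reflects liver injury poorly, so waiting for a drop often means rescuing too late. Beginning a week before transplantation, give 0.2 mg/L for seven days, then 5 mg/L for four, and repeat throughout. Even that reduced dose needs its time limit, as nine-day stretches may kill half your rats. Shorten a phase for weight loss or illness, but never extend one. The evidence is slim, so first verify survival, liver enzymes and fibrosis through several cycles in a few untransplanted animals.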